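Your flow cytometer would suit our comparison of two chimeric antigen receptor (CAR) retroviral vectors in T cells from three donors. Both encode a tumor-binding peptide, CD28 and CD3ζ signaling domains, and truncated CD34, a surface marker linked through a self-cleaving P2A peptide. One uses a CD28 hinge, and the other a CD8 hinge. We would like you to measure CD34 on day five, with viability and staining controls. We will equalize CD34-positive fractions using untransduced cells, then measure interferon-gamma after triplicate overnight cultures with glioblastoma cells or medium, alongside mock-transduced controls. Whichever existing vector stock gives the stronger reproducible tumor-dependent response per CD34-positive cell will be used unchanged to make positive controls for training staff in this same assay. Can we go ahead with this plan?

Matching CD34-positive fractions gives you equal numbers of transduced cells, though not necessarily equal amounts of surface receptor. P2A yields separate CD34 and CAR proteins from one transcript, so a hinge could alter CAR folding or turnover without changing the marker. The stocks may also differ in titer, giving different numbers of vector copies per positive cell. Either effect would matter if you were claiming that one hinge signals better per molecule. However, you are choosing an existing stock to use unchanged in the same assay, so any expression advantage is part of the performance you want.

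Dilution will put more added untransduced cells into the arm that transduced better. Those cells could respond to the glioblastoma line through recognition of foreign HLA. After equalization, though, both arms contain the same proportion of CD34-negative cells from the same donor, so that contribution should be similar. Your mock-transduced cells cultured with tumor will show how large it is.

One hinge could also cause more signaling without antigen, raising interferon-gamma and making that stock look stronger. Such secretion would appear in medium alone too, so your medium wells separate it from the tumor-dependent response. If persistent signaling instead leaves the cells less viable or less responsive, that stock really is the poorer positive control, and your viability stain keeps dead cells from distorting the CD34 count.

Finally, donors can differ more than vectors do, but testing both stocks in each donor lets you compare them within the same background. Triplicates reveal well-to-well scatter, and three donors give a reasonable practical check of consistency. They might not resolve a small difference, but if both stocks respond well and nearly equally, either would serve for training.

Yes, please go ahead as planned. I am confident that day-five CD34 measurement, with the controls you describe, supports the choice you need to make.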